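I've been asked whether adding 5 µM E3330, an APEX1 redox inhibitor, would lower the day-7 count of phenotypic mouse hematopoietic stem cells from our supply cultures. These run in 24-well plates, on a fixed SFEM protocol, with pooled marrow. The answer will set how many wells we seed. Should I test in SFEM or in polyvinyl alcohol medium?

I'd be blocking one pathway and watching a total that another could maintain. Similarly, a protein with two grips on its partner still passes a binding test after losing one. Albumin-containing SFEM does hide stem cells' dependence on this activity, probably because inflammatory cytokines cover for basal interferon signaling.

But that produces an error only if I infer that the pathway is dispensable. I need the count under our own protocol, and any compensation in the test will also operate in the supply cultures.

So I'll use SFEM, split each marrow pool between E3330 and vehicle, and set the number of wells from the absolute day-7 counts.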